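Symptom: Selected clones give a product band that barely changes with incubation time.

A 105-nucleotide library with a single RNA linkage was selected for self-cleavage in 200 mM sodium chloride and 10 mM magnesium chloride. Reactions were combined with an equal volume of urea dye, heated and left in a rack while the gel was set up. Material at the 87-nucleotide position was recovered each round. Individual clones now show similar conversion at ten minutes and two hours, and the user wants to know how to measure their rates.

The telling detail is that the samples cooled in dye that still held 100 mM sodium. Carried-over cations allow some guanine-rich strands to fold within minutes, probably into quadruplexes, even in 7 M urea. These compact forms survive the run and can land at the product position without being cut. Taking earlier time points will not help if the band is intact DNA.

To diagnose the problem, elute the band, desalt it, heat it without salt and rerun it immediately beside 105- and 87-nucleotide markers. Material that moves back to 105 was never cleaved. Next, put an all-DNA version of the clone through the old procedure. Any fast band it gives cannot come from RNA cleavage. For positive evidence, place different labels on either side of the linkage. Scission separates them and releases an 18-nucleotide piece, whereas folding keeps both in one band.

Correct the sample preparation as follows.

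1. Stop the reaction with a twofold excess of EDTA over magnesium, which is 2 micromoles per 100 microlitres of this reaction.
2. Precipitate with ethanol and wash the pellet with 70% ethanol. EDTA does not remove sodium, which supports folding by itself.
3. Redissolve in loading buffer containing 7 M urea and EDTA, with no added salt. Potassium, lithium and ammonium are not safe substitutes.
4. Finish setting up the gel, then heat the samples at 90 °C for five minutes.
5. Load directly from the heat block. Do not let the tubes wait or count on a warm gel to melt the structures.

Measure rates only for clones with confirmed scission. If most fail, repeat the selection from an early pool using these steps. How often this fault occurs is unknown, so let the diagnostic results decide whether to discard a clone.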